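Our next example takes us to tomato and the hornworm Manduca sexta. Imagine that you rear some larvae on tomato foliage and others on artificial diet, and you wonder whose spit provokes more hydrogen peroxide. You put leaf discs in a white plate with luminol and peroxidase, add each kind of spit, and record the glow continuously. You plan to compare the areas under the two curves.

A smaller area could mean weaker elicitation or stronger interference with luminol. Crude Mythimna loreyi secretions, even diluted 500-fold, can erase the visible burst of rice strips. That knowledge comes from one insect and tube readings, so test your own plates, separately for each diet.

Leave out the discs, and read water and working-strength spit with and without 2 µM peroxide after five minutes. Divide the increase in spit by the increase in water. A ratio well under one means you are losing signal.

The remedy to try is dialysis, because boiling probably spares small inhibitors and dilution sacrifices your stimulus. Dialyze cleared, unheated spit against several changes of cold water using a 3.5 kDa membrane, and retain the bag's contents. Repeat the spike test, then see whether rested discs respond at 1:100, corrected for volume gain. Take a baseline and follow them for about five hours alongside water controls.

You are now comparing the diets' effects on large elicitors only, since the hornworm's fatty acid conjugates may have washed out.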